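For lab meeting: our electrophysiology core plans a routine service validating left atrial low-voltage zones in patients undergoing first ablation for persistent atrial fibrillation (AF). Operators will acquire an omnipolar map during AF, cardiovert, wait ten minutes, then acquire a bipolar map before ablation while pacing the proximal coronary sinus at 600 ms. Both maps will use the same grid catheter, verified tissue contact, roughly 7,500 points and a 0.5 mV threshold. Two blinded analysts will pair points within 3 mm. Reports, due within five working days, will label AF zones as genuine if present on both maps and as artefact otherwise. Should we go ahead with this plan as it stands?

Your labels depend on what a disagreement between the maps means, so consider what could produce one. Poor contact and sparse sampling are unlikely explanations with verified contact and 7,500 points from the same catheter. Cardioversion can shift the geometry, but pairing errors of a few millimetres should mainly affect zone borders. Ten minutes is a reasonable recovery period, and blinding limits reader bias.

The larger difficulty is that you change both the rhythm and the measurement. During AF, short cycle lengths, wavefront collision and functional block reduce voltage even in healthy myocardium, so 0.5 mV does not identify the same tissue in both rhythms. Omnipolar processing reduces dependence on wavefront direction and tends to raise amplitudes, but there is no reason for that to cancel the rhythm effect at each site. Many accurately recorded AF zones should therefore disappear during pacing.

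Could you still call them artefacts, in the sense that they are not scar? That would require the paced map to exclude disease, which it cannot. Tissue with patchy fibrosis may exceed 0.5 mV when activated from one direction at 600 ms, yet conduct poorly at faster rates or from another direction. An AF-only zone could thus be healthy tissue activated chaotically, rate-dependent abnormal substrate or measurement error, and your two maps cannot separate these. Agreement is more informative, although an unfavourable bipole orientation can also produce low paced voltage.

The five-day turnaround means the reports will not guide the first ablation. They could still inform a repeat procedure or a research dataset, where “artefact” would be read as evidence that the tissue is normal.

As written, the service runs a substantial risk of systematically dismissing real electrical abnormalities, so change the reporting rule before launch. Keep the acquisition protocol, but offer it as a comparison between rhythms, reporting zones as “low voltage in both”, “AF only” or “paced only”, and stating that the significance of discordant zones is undetermined.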